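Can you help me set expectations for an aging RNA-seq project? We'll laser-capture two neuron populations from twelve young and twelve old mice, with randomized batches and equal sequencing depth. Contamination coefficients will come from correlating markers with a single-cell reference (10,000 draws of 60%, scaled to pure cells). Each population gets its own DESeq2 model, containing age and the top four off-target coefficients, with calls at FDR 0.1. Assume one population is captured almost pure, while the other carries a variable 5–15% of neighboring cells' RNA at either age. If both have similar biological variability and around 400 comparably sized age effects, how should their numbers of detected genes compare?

The first thing I'd weigh is whether correction penalizes your clean population, where the four coefficients will mostly describe noise. With 24 mice, they reduce residual degrees of freedom from 22 to 18, and chance correlation with age inflates its standard error by roughly 10%. That loses borderline genes, but both models pay this cost.

A much larger loss would require the coefficients to track age. They could, since regression ignores how tiny a covariate's range is, and a correlation of 0.7 would double the variance of the age estimate. However, 400 affected genes are only a few percent of the expressed transcriptome, so they are unlikely to drive scores built from many off-target markers.

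Handling could also link the scores to age. Aqueous staining lets RNases work, ethanol dehydration shrinks tissue and shifts cell boundaries, the laser can damage RNA at cut edges, and capture film can lift adjoining processes. These effects would need to differ consistently between young and old tissue to bias the comparison. With randomized batches and the same contamination range at both ages, they should mostly add noise.

In the mixed population, the coefficients have real variation to remove, although they cannot undo dilution. For a gene expressed equally in neighbors and young target cells, 10% contamination turns a twofold increase into 1.9-fold. Substantial losses should be confined to genes expressed much more strongly in the neighbors.

I'd therefore expect broadly similar numbers of detected genes, probably with a modest edge for the nearly pure population. Both will likely recover only part of the 400, depending on effect sizes and dispersion, with up to about a tenth of calls expected to be false. A severalfold gap would be surprising, and in that event I'd first check how well each set of coefficients predicts age.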